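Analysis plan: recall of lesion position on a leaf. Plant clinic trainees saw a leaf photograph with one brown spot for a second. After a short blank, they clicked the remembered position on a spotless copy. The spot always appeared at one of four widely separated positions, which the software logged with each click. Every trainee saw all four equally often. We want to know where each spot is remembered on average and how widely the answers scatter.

We will fit four centers, one for each position shown.

Fixing that number would be unsafe if spots had been scattered across the leaf and we were asking how many regions attract memory. A four-prototype fit could then merge or misplace regions. We would instead pass each response to a new viewer until the distribution settled, and estimate its whole density. Here the design supplies the four positions, and the log tells us which one produced every click, so there is no count to discover.

For each trainee and position, we will average the horizontal and vertical coordinates. We will then average those means across trainees and subtract the true position to obtain the bias. Scatter will be reported as the covariance of the clicks at each position. For 95% intervals, we will resample whole trainees, because one person's clicks are related. We will also plot the raw clicks to reveal stray responses.

Our conclusions will concern recall of these four spots at a one-second exposure.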